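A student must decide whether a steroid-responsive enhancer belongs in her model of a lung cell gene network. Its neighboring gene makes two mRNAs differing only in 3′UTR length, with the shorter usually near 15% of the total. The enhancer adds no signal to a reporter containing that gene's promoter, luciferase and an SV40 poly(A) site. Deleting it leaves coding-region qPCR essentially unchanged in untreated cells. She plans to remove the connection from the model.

**1. What could both measurements miss?**

They could miss improved cleavage at the weak proximal site. SV40 is already processed almost fully, and coding-region qPCR pools the isoforms.

**2. Which reporters would reveal it?**

Add a pair in which about 100 bp around the proximal site replaces SV40. Divide the enhancer's normalized fold effect in that pair by its effect with SV40, and report both folds too.

**3. What should decide the connection?**

Since this mechanism is sparsely documented, she should compare long-isoform/total mRNA in deleted and intact cells, with and without steroid. An enhancer-dependent shift justifies keeping it, even without extra protein.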